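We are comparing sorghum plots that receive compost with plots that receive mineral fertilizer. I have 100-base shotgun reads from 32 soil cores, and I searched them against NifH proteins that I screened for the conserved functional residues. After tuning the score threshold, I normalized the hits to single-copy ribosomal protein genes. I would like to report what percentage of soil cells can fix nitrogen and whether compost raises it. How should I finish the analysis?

Your reads cover only about 33 amino acids each, and the whole estimate rests on one subunit. Screening residues validates the references, but so short a fragment may still come from a protein with another job. Despite careful curation and thresholds, a standard marker can exceed its obligate partner roughly tenfold and even reverse a trend. Whether that happens for nifH in your soil needs testing.

First, add nifD and nifK, which encode the other structural subunits of molybdenum nitrogenase. Verify that all three occur together in reference genomes, and note their mean copies per carrier.

Second, run a separate search for each. Divide its hits by its length and copy number, then by the average hits per unit length of your ribosomal genes. Multiply by 100 for a percentage.

Third, compare the three percentages in every core. They should differ by little more than counting noise and the variation among ribosomal genes.

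Fourth, break down the best hits by lineage for each gene and treatment. A group rich in nifH but lacking nifK is suspect. Repeat the calculation with groups represented in all three searches.

Fifth, examine whichever gene is in surplus. Tighten the identity threshold, query its doubtful reads against a general protein database, see whether they stack on one short region, and inspect adjacent genes on contigs. Spurious matching is only a hypothesis, and poor reference coverage could instead be lowering a partner. A successful fix should close the gap.

Sixth, test the compost effect gene by gene, with plots as replicates. Require all three to agree, since two can share the same misleading background.

Finally, publish all the estimates. If they still conflict, lean provisionally toward the lower ones with believable taxonomy. Describe the result as the potential to fix nitrogen, because DNA counts do not measure fixation.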